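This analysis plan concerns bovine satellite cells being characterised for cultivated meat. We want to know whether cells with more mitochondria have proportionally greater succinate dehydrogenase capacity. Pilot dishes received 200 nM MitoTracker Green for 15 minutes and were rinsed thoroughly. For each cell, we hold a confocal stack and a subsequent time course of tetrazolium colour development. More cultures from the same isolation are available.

The primary analysis will use fresh cultures labelled with matrix-targeted GFP. MitoTracker Green can reduce the very activity we intend to measure, and neither rinsing nor bypassing the respiratory chain with an electron carrier prevents this. Pilot rates will therefore be marked as likely underestimates and excluded.

Cells will receive CellLight Mitochondria-GFP for 24 hours at 37 °C. Volume density will be mitochondrial volume divided by cell volume, taken from deconvolved, thresholded stacks. Pilot volumes will not be pooled with these, since dye tends to yield lower values.

We will then fit each cell's linear rise in optical density at 570 nm, excluding the nucleus. The rate will equal (slope per minute − succinate-free slope)/(26,478 M⁻¹ cm⁻¹ × path length in cm). Optical slice thickness will serve as path length once we verify that optical density scales with it. We will regress rate on volume density to assess proportionality.

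Support for this label choice is narrow and comes from human cells. Before interpreting the regression, we will check that 20–30 imaged, GFP-labelled bovine cells match as many unlabelled cells in activity.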